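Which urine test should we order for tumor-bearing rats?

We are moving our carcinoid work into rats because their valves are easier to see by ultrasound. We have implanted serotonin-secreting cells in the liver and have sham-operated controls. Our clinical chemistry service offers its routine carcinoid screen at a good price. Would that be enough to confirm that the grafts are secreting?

Best answer: Pilot urinary serotonin alongside the routine 5-HIAA screen before choosing. In mice with similar tumors, 5-HIAA can look almost normal while the right heart valves enlarge, whereas serotonin itself rises clearly. Reports differ among labs, and rats may behave differently, so test this in your own animals.

Collect 24-hour urine from grafted and sham rats individually. Measure unconjugated serotonin, 5-HIAA and creatinine, then compute ln(analyte/creatinine) for each marker. Keep whichever separates the groups and follows the valve changes. A flat 5-HIAA alone doesn't show that your grafts are inactive.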